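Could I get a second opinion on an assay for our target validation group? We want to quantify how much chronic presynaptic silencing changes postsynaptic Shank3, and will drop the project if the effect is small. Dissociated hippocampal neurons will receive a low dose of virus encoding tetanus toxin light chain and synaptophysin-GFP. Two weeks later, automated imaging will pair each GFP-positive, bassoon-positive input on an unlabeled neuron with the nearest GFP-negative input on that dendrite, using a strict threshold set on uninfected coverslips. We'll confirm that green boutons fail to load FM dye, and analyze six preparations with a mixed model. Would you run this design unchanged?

The virus delivers two products with very different detection requirements. Tetanus light chain is an enzyme, so a small amount acting for two weeks can silence a terminal. Synaptophysin-GFP must accumulate in quantity at each bouton to cross a strict threshold. A weakly expressing axon can therefore be silent while some or all of its boutons score as negative.

Those boutons then enter the control pool. A threshold set on uninfected coverslips keeps false positives rare but says nothing about missed infections, and showing that green boutons fail to load FM dye validates only the silenced half of each pair. The low dose helps by leaving most axons uninfected, although it also favours dim expression in infected ones. Moreover, axons often make several neighbouring contacts on a dendrite, so choosing the nearest negative input can preferentially select a dim bouton from the same silenced axon. Such pairs compare silence with silence and shrink the measured Shank3 difference.

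Other concerns are smaller. Pairing on one dendrite largely cancels differences in staining and overall neuronal activity. Requiring bassoon excludes most travelling GFP packets. Six preparations and a mixed model handle clustering reasonably, but replication cannot remove misclassification.

The design should therefore not run unchanged. Underestimation is a credible risk of uncertain size, and it points directly toward the result that would end the project. The FM pilot should be extended to the exact GFP-negative partners that the algorithm selects, comparing their failure rate with that of bassoon-positive boutons on uninfected coverslips. If the rates match, the planned pairing can stand. If failures are more frequent, control inputs should be required to show FM loading before a small Shank3 effect is accepted as grounds for stopping.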